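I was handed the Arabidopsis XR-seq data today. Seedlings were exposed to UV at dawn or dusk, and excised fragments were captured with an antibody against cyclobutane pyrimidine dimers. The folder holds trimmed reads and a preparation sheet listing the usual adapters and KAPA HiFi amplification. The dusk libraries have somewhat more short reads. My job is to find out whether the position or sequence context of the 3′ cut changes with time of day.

The combination of KAPA HiFi and extra short reads catches my eye. That enzyme can amplify a fragment with no 3′ adapter when the primer settles on insert bases resembling the adapter's beginning. Trimming deletes those bases, so the cut appears at least three or so nucleotides nearer the lesion, with an adapter-like motif just beyond it. If I simply compare ends, I could mistake poorer ligation at dusk for a daily rhythm.

I'll align with mismatches permitted, then choose lengths by multiplying each length's count by its peak positional dipyrimidine frequency and finding the sharp drops. I shouldn't borrow human boundaries, or expect any cutoff to separate truncated reads from real ones.

What matters most lies outside the reads. I'll pull the next three genomic bases past each 3′ end, on the read's own strand. For every library and length, I need the share matching our adapter's first three bases, divided by chance, which is the product of their Arabidopsis background frequencies.

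If the ratios stay near one, I'll leave the reads alone. If they climb in shorter reads, I'll drop matching reads of all lengths, treating dawn and dusk alike. Adding three bases back would be guessing, because the fragments may have continued further.

I'll lose a percent or two of genuine cuts, so my background sites need the identical exclusion to avoid a false depletion. I'll also look at two-base matches. Removing those would cost too many good reads, but any residual adapter-like motif stays suspect.

Deamination gives me an independent check. Using reads with just one mismatch, cytosine to thymine, I'll plot its distance from the 3′ end by length. Any pileup at 1–3 nucleotides in short reads should recede after filtering. That won't prove any individual read was misprimed, but it will give me firmer ground for comparing dawn with dusk.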